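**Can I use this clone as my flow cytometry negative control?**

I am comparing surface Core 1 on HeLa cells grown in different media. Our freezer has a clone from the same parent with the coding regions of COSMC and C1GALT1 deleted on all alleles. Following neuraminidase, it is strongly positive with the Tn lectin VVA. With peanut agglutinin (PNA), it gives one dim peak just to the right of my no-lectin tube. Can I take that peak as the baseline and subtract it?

**Best answer**

A PNA peak is the sum of autofluorescence, lectin bound to Core 1 and lectin stuck to other things. A no-lectin tube captures only the first, so even cells with no Core 1 can sit a little above it.

A dim peak needs more thought when a human clone lacks only COSMC. The related protein COSMC2 appears to act as an inefficient substitute chaperone for the Core 1 synthase, so subtracting that peak could remove real signal. Your clone, however, also lacks C1GALT1, which is the synthase. No chaperone can rescue an enzyme that is never made, so your baseline is suitable.

Go ahead in the usual way.

1. Grow the parent and the clone in each medium, and harvest them identically.
2. Give all samples the same neuraminidase treatment, because sialic acid hides Core 1 from PNA.
3. Stain equal cell numbers at one PNA concentration. Include your no-lectin tube and a tube with competing galactose. Some of the clone's signal may be competed away, which shows only that the binding depends on carbohydrate.
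4. Gate on live single cells and keep the detector settings fixed, with both the dim and bright peaks on scale. Check that the clone still forms one peak, since a bright subpopulation would suggest that parental cells have been mixed in.
5. Subtract the clone's median fluorescence from the parent's median in each medium. To compare media, calculate (parent − clone in the test medium) / (parent − clone in the reference medium).

Report the result as relative PNA binding, since it does not measure the fraction of O-glycans that were extended. State the control's genotype in your methods. You have no need to edit another gene before starting.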